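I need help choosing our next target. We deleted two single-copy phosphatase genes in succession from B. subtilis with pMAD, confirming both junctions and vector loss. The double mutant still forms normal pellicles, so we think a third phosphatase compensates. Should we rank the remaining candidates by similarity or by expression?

Normal pellicles can arise from redundancy, but possibly also from a target copied elsewhere during pMAD construction. That event, whose frequency is unknown, can leave correct junctions and no vector.

Before ranking anything, test the double mutant with a primer pair inside each deleted sequence, avoiding stretches shared among phosphatases. Include parent and water controls, and amplify an unrelated locus from the mutant DNA. If either internal band persists after restreaking and fresh extraction, rebuild and reassess pellicles. If both are absent with sound controls, prioritize close relatives expressed in pellicles, and repeat this check after the next deletion.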